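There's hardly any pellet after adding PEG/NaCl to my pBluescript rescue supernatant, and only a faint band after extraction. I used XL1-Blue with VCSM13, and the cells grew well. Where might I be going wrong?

Poor helper infection is my first suspect. VCSM13 needs the F pilus, and XL1-Blue can lose its F′ without tetracycline. Good growth only shows that infection worked if kanamycin was present. Next most likely are a weak helper stock or infecting too late, followed by poor aeration or losses at the PEG step.

Start from a fresh colony on ampicillin plus 10 µg/mL tetracycline. Grow in 2xYT with ampicillin at 37 °C to an OD600 of about 0.3, add recently titred helper at an MOI of 10 to 20, and leave it still for 30 minutes. Shake for an hour, add kanamycin to 50 µg/mL, then shake hard overnight in a flask no more than a fifth full.

Add a quarter volume of 20% PEG 8000/2.5 M NaCl to the cleared supernatant, chill on ice for an hour and spin at 12,000 × g for 20 minutes. Rinse down the tube wall when resuspending, as phage often form a thin film.

To locate the problem, plate cells on ampicillin with and without kanamycin just before adding it to the culture. Far fewer colonies on kanamycin means poor infection. Also titre the supernatant before PEG, where 10^11 ampicillin-resistant cfu/mL or more points to precipitation or extraction losses. If infection is good but output stays low, try infecting nearer OD600 0.6 and not diluting afterwards, since yield can depend on the number of cells initially infected. This varies between labs and may not apply to your strain and helper, so compare small cultures on a gel at the same MOI. Otherwise, try M13KO7 or move the phagemid into TG1.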